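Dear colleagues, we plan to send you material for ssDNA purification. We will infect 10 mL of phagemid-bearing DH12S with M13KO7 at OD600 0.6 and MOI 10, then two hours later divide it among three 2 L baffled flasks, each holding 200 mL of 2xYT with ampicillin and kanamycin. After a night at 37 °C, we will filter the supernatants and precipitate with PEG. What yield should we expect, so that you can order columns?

Before estimating, we looked at where your producing cells come from. Nearly all will be distant descendants of the ones you treat. A projection from final volume assumes that productivity is handed down along with the ability to grow, and the two need not go together. Production may dwindle over successive divisions, although nobody has established that as the cause here.

You would infect 10 mL and then dilute it about sixtyfold. Three good flasks could give around 900 µg, but even crediting your 10 mL with a proportional yield gives only about 15 µg, and you might detect none. Healthy growth in kanamycin would not reassure us, and an empty eluate could easily be mistaken for a column failure.

With DH12S and M13KO7, yield can be set by how many cells are infected at the outset, and later dilution can wipe it out even at MOI 10. Please grow all three flasks to OD600 0.6 before adding helper. Infecting them at 0.05–0.1 can also cost you several-fold. Use about 3 × 10¹¹ pfu each, allow 30 minutes standing and 90 shaking, then add kanamycin to 75 µg/mL and leave them shaking overnight. We would allow one high-capacity midi column per flask, subject to its rating. Experience varies among labs, so first compare a small diluted culture with an undiluted one, running digested particles from 1 mL of each on a 0.7% gel.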